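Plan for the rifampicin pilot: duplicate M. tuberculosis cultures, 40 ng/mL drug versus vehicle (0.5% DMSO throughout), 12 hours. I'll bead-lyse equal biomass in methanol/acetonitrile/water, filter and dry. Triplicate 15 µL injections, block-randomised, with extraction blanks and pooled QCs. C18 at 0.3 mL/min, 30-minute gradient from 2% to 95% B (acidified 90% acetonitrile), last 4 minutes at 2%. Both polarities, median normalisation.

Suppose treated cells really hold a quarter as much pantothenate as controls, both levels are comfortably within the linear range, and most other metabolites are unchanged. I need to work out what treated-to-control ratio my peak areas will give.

A C18 method relies on the analyte being retained, and many polar metabolites elute with the salts, where suppression distorts their areas. Pantothenate, however, is largely uncharged in acidified eluent and normally elutes clear of the void. Four minutes at 2% B gives 1.2 mL of re-equilibration, roughly three to five volumes of a typical 2.1 mm column. That is lean, but any retention shift should affect both groups alike, provided you redissolve the extracts in mostly aqueous solvent.

Routine extraction also assumes easily opened cells, whereas M. tuberculosis has a tough, lipid-rich envelope. Bead beating in solvent deals with that, and the waxy lipids mostly remain unextracted or elute far later than pantothenate. Recovery or suppression would have to differ about twofold between groups to turn 0.25 into 0.5. That is unlikely with equal biomass, matched DMSO and a largely unchanged metabolome, which also makes median normalisation appropriate.

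Expect a treated-to-control ratio of about 0.25, or a log2 change of −2, with scatter of roughly 0.2 to 0.3. Both polarities should agree, at m/z 220.118 in positive mode and 218.103 in negative mode, even though their absolute areas will differ.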